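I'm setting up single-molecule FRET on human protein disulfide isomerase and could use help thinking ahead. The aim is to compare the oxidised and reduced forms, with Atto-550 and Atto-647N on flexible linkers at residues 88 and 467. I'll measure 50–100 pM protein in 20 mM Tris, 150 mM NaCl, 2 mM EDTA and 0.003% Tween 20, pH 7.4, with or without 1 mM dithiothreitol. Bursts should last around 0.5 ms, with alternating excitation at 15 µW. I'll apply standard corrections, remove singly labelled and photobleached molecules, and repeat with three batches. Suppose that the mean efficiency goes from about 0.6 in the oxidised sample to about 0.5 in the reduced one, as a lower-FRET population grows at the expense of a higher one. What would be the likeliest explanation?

Consider what one of your molecules experiences. It is diluted into buffer where Tween limits adsorption and EDTA slows metal-catalysed thiol oxidation. With 1 mM dithiothreitol, its exposed active-site disulfides open within minutes, and the enormous excess keeps them reduced over a normal acquisition. It spends nearly all its time in darkness, then crosses the laser for about half a millisecond.

Could the thiol darken its acceptor during that crossing? Moving from 0.6 to 0.5 would take about a third less acceptor brightness, or a non-absorbing acceptor for about a sixth of the time. Even diffusion-limited collisions at 1 mM would quench only a few percent over a nanosecond-scale lifetime. Long thiol-induced dark states are chiefly a problem for cyanines, whereas Atto-647N is comparatively resistant, your power is modest, and alternating excitation rejects most dark acceptors. That makes a dye artefact of this size unlikely.

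The molecule without dithiothreitol meets no reductant, so it should stay oxidised if it started that way. Incomplete initial oxidation would shrink your difference rather than create it.

The likeliest explanation is a real redox-dependent shift in conformational equilibrium. Reducing the active sites favours a more open arrangement, with the labelled positions in the a and a′ domains farther apart. Populations exchanging weight at roughly fixed efficiencies fit that well. I would report their fractions rather than convert the mean into one distance, since each population may itself average faster domain motions.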